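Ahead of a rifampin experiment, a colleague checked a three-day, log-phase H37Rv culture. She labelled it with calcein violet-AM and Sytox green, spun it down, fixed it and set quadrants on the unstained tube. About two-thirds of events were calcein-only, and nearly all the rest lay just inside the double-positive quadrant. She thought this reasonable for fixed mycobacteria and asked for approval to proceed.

The baseline needs reanalysis first. Cells this young should be around 90–95% calcein-only and 5% or less Sytox-only, because they take up calcein readily and fixation preserves the staining. Events hugging the quadrant line suggest that it splits a live population carrying background Sytox. She should keep her calcein threshold, redraw the live gate as a polygon around that whole population, and test it against known mixtures with heat-killed cells. Two-thirds would be plausible at about ten days, when ageing cells become double-positive, but here it probably understates the baseline by 25–30 points.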